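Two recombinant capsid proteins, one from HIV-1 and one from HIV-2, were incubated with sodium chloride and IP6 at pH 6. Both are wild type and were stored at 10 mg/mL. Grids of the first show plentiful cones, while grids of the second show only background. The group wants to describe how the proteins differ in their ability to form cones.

Concluding that HIV-2 cannot form cones would mistake a buffer effect for a property of the protein. To see why, write the count as a product:

Cones seen = particles assembled × fraction conical × fraction deposited and imaged.

The first factor depends chiefly on the anion. For HIV-2, expect it to be near zero in NaCl, even at 3 M with IP6, whereas 1 M glutamate produces particles in minutes. Nothing else helps until this factor rises.

The second depends on pH. Acid suits HIV-1 cones but steers HIV-2 toward small spheres, while pH 7.0 yields cones alongside tubes.

Together these dictate 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6. Add protein last to 200 µM, hold at 37 °C for an hour, and stain unpelleted material with 2% uranyl acetate.

The third factor varies across a grid, so classify at least 50 particles from several positions. Reports on the salt requirement conflict, so verify it with a matched NaCl reaction at pH 7.0.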